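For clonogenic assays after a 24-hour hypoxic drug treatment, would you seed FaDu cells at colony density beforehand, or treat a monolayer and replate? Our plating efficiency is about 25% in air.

I'd treat a monolayer and replate. Sparse FaDu cells may tolerate 24 hours of hypoxia poorly, and division before or during treatment creates microcolonies that inflate survival.

1. Seed to reach 50 to 70% confluence at harvest, ideally on glass for severe hypoxia, since plastic releases oxygen.
2. Add drug inside the chamber in medium equilibrated there overnight. Include vehicle controls and a matching series in air.
3. After 24 hours, pool floating and trypsinised cells, wash out the drug and count a single-cell suspension.
4. Plate triplicate six-well cultures at about 400 cells for controls, giving roughly 100 colonies. Use two densities per dose, rising to 4,000 for 10% survival and 40,000 in a 10 cm dish for 1%.
5. Grow for about 12 to 14 days, stain with crystal violet and count colonies of at least 50 cells.

Normalise each series to its own vehicle control, because hypoxia alone may lower plating efficiency. Record harvest yields too, as replating misses cells already lost.

Seeding beforehand is better if trypsinising treated cells causes substantial losses. In that case, allow only four to six hours for attachment before dosing.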